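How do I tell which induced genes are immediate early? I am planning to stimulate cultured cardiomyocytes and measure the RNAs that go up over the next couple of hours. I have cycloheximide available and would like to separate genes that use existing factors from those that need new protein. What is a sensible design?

Most people would take one late harvest, with and without cycloheximide, and call everything unaffected immediate early. That is unsafe. In neonatal rat ventricular myocytes given endothelin-1, the drug lowers some transcripts' induction by 20–80% at 1 h, although no clear gap remains at 2 h. With another stimulus or preparation, treat a late lack of inhibition as inconclusive too.

Use a stimulus time course to find when your genes first rise. Sample then and again later, typically at 1 and 2 h. Each time needs untreated, stimulus-only, drug-only and combined cultures. Start with 20 μM cycloheximide, 10 minutes of pretreatment and three independent replicates.

Genes that the drug alone induces more than twice as strongly as your stimulus go straight into the immediate early group. Sort the remainder by how much induction they lose. Over 80% with no drug-only effect indicates second phase, and 20–80% indicates probable second phase, even if the gene recovers later. Call a remaining gene immediate early only when it loses under 20% throughout its induction.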